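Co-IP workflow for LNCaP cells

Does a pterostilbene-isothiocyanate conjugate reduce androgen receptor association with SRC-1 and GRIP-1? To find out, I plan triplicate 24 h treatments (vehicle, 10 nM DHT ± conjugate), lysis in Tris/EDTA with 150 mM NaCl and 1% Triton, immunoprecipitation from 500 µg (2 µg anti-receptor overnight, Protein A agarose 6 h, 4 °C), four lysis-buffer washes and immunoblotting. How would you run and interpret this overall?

No IgG control is listed, and long incubations allow some protein to stick to beads. However, four washes in 1% Triton and 150 mM NaCl should remove most of it, and every sample has the same antibody, beads and protein load. Shared background would slightly mask a reduction and is unlikely to mimic DHT-dependent recruitment. Your vehicle sample supplies the baseline, and a routine IgG lane will show how much of that is sticking.

Run the workflow as planned, after about 48 h in charcoal-stripped serum. Match the solvent across treatments, add protease inhibitors and save 5% as input. Blot inputs and precipitates for receptor, SRC-1 and GRIP-1, then divide each co-precipitated signal by the receptor recovered.

DHT should raise both ratios above vehicle. If the conjugate consistently lowers them while co-activator inputs stay steady, it reduces their association with the receptor, directly or indirectly. If receptor and co-activator bands fall proportionally, there is less receptor recovered, with no evidence of weaker association.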